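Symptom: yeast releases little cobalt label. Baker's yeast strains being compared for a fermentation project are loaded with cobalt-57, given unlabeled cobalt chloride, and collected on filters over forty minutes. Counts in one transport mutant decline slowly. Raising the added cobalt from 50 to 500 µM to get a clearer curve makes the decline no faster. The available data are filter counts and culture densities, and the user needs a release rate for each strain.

Likely cause: the chase may be overloading the cells. Unlabeled cobalt enters too, and once influx exceeds export capacity, the surplus can inhibit the cells or dilute the tracer competing for exporters. A tenfold stronger chase can therefore lower measured efflux, so do not raise it again. The first two checks matter most.

1. Measure the cobalt concentration that halves growth (IC50) for every strain in the assay medium. Losing exporters can lower tolerance over a hundredfold. Restart at about a tenth of each IC50, keeping a large excess over the tracer.

2. Measure total cobalt per cell by ICP-MS before and after each chase, using parallel nonradioactive cultures. Counts cannot reveal unlabeled metal. Cobalt has only one stable isotope, so an enriched stable label is not an option.

3. Estimate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L the external tracer concentration and U the chase concentration. If it is substantial, report efflux as a net rate. Run a parallel EDTA chase, trying 100 µM, to suppress uptake without adding metal. It will not always speed release.

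4. Fit C(t) = C0 × exp(−kt) and calculate the initial rate as k × C0. Also compare k and the fraction retained, alongside an unchased control, because a fitted C0 above the measured load inflates the rate.

5. Repeat at several doses. If label loss slows while total cobalt soars, treat that dose as overload and use a lower one. Do not report reduced total export, since tracer flux equals total flux times the labeled fraction of the exportable pool.

The evidence comes from zinc in one bacterial species and does not separate inhibition, dilution and surface binding. Let your dose series show whether it applies to yeast, especially in strains with ample export capacity.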